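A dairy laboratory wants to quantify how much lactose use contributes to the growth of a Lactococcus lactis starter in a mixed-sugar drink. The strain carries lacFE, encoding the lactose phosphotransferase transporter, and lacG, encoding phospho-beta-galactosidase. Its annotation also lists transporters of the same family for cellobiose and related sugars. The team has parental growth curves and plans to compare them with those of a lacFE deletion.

The related transporters matter here, because they may admit lactose and keep LacG supplied after lacFE is gone. Lactose would then seem less valuable than it is. Target the first pathway-specific enzyme without a likely substitute. Consider lacG first, but check for phospho-beta-glucosidases that could replace it. Outcomes depend on the strain, so follow washed cells for 72 hours with lactose as the only sugar, beside parent and sugar-free controls. Separately, compare mutant broth cultures with and without lactose. Poorer growth with lactose indicates sensitivity, which must not be counted as lost nutrition.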